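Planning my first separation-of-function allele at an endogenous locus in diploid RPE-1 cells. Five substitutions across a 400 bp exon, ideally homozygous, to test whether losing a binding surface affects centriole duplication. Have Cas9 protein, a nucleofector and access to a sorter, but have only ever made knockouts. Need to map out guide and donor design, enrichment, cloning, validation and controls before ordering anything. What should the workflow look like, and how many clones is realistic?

I'd replace the whole exon using two guides and a selectable donor, and plan on screening 100 to 200 clones for two or three homozygotes. Incorporation falls steeply with distance from a cut, so the main trap is clones carrying only some substitutions.

Test two or three guides in each flanking intron, clear of splice signals, and pick the best pair. Use 800 bp arms, destroy both guide sites in the donor, and silently recode between the substitutions to discourage internal crossovers, sparing the exon edges. Add a diagnostic restriction site and a floxed intronic neomycin cassette, since hTERT RPE-1 is often already puromycin resistant. Order a matching donor with only the silent changes. Plasmid is cheapest, but AAV6 usually works better. If the substitutions fall into two tight clusters, sequential oligo edits avoid the cassette.

Start with 200,000 cells, 50 pmol Cas9, 60 to 100 pmol total guide and 0.5 to 1 µg plasmid. A DNA-PK inhibitor for 24 hours boosts knock-in but also large deletions. Begin G418 on day three, at a dose set by a kill curve, and sequence the surviving pool before sorting single cells into five to ten plates of conditioned medium.

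Screen with primers outside the arms, then sequence all five sites. Check copy number by ddPCR, because a deleted second allele looks homozygous. Remove the cassette with Cre, then confirm splicing, protein level, centrosomal localisation and loss of binding. If you get only heterozygotes, retarget with a second marker. Allow four to six months.

Compare three independent clones with silent-only controls, counting centrin foci in mitotic cells, and rescue with wild-type cDNA. Failed centriole duplication triggers p53-dependent arrest in RPE-1, so your best clones may never grow. If you expect a strong defect, edit TP53 or USP28 knockout cells, or cover with an inducible wild-type copy.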